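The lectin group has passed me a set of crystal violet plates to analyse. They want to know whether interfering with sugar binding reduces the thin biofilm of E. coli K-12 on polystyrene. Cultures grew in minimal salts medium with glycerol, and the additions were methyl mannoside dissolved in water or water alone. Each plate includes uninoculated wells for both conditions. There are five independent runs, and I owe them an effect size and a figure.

Most people would start by subtracting each condition's uninoculated wells and comparing what remains. Before doing that, I want to think about whether those wells fairly represent the background.

The case that would worry me is a purified protein added to a thin biofilm. Protein can hold crystal violet, probably by coating the plastic, and may hold more in sterile medium than among bacteria. Its blank then overcorrects and suggests inhibition. For such plates I would use one buffer blank and show the protein-only wells separately.

Although these plates come from the lectin group, nobody added a lectin. Methyl mannoside is a small, uncharged, very soluble sugar derivative that rinses away, and the medium contains no protein either. The treatment supplies nothing to form a dye-holding coat. Ordinary blank subtraction will do, so here is my order of work.

1. I'll match the readings to the plate map and check the bench notes for spills or growth in the uninoculated wells.

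2. I'll average the technical replicates within each run and look over the raw values. As always, the water cultures need to be clearly above their blanks for a decrease to be measurable.

3. I'll calculate T as mannoside culture minus mannoside blank, and U as water culture minus water blank.

4. I'll take T − U for each run and report the mean, its 95% confidence interval and a paired t-test. The five runs are the replicates, which gives four degrees of freedom.

5. For the figure, I'll show T and U as points joined by run, with the mean difference beside them. I'll keep absorbance units, because percentages become unstable when the control signal is small.

If the interval sits below zero, I'll tell them that the mannoside reduced attached biomass as measured by staining. If it spans zero, I'll report no detectable change and say how large a reduction remains compatible with the data.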